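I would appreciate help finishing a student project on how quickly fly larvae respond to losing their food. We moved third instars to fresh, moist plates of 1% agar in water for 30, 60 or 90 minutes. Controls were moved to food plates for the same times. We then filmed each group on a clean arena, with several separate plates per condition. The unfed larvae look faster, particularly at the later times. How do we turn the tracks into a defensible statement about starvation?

You can analyze this as a straightforward starvation time course. Had you held the larvae on concentrated sugar, they could have lost water, and you would need to see whether 15 minutes on plain water removed the speed increase. Your holding plates were moist water agar, so that cause is absent and the extra control is unnecessary.

First, calculate each larva's mean speed over the same recording window, applying one rule for excluding collisions and wall contacts. Average those values within each plate, and use plates as your replicates.

Next, plot speed against holding time for both treatments. Fit a model with feeding condition, time and their interaction, adding experimental day if you worked across several days. Report the difference from the matching fed control at each time, with confidence intervals adjusted for the three comparisons.

If the estimates bear out your impression, state that food deprivation increases crawling speed, and give the earliest sampled time at which you detected it. Describe the treatment as starvation, since you removed all nutrients together.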